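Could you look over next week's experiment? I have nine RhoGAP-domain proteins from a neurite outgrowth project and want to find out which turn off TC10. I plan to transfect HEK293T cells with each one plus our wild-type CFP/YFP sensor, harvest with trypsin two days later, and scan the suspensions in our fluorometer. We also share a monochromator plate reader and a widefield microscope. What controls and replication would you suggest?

Leave the cells attached and use the plate reader. Overexpressed TC10 sensor is almost fully active in adherent HEK293T cells, and trypsinizing them is enough to send it to baseline. Your real GAPs would have nothing left to lower. Harvesting all samples identically cannot fix that, and you should not count on ice to prevent it.

1. Seed coated, clear-bottomed wells. Alongside your nine candidates, set up sensor alone, constitutively active and inactive sensor mutants, sensor with p190RhoGAP as a positive control, sensor with Rap1GAP1 as an unrelated control, and cells without sensor.
2. Around 48 hours after transfection, rinse gently and fix in the wells. Start with 3.7% formaldehyde for 15 minutes, then wash with PBS. Keep some attached controls alive to verify that fixation preserves the ratios.
3. Read from below under PBS at several spots per well, exciting near 433 nm and scanning from 450 to 600 nm. If the plate background is too high, take ratio images on your microscope.
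4. Subtract the sensor-free blank, then divide emission at 527 nm by emission at 475 nm to get R.
5. For sensor alone, calculate (R − R_inactive)/(R_active − R_inactive) with mutants prepared the same way. You want a value near one. If it is near zero, or p190RhoGAP does nothing, you cannot interpret any negative.
6. Compare each candidate with sensor alone in at least three independent transfections. Try both full-length proteins and catalytic domains if you can, since they may disagree.

A hit will mean that the overexpressed protein lowers TC10 activity in cells, possibly indirectly. Save your cuvette protocol for GEFs, where a low starting signal is just what you need. The drop is only established for this sensor and line, so compare attached and detached controls if you change either.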